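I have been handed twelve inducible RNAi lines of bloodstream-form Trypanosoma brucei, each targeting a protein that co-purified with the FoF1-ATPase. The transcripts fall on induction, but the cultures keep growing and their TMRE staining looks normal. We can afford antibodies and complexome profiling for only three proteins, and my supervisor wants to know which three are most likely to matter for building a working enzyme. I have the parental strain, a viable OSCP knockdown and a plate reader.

The whole budget rests on detecting partial loss of the enzyme. Growth and TMRE cannot rule anyone out, because these cells have enough spare ATPase to lose most of it and stay polarized.

My instinct is to test oligomycin sensitivity, but even a strong knockdown may move that EC50 only about twofold. I could discard a real candidate as noise. I should instead use carboxyatractyloside to block the ADP/ATP carrier that feeds the enzyme, which can give shifts of tenfold or more. Depleted cells may be unable to tolerate a restricted ATP supply, though that explanation is unproven.

1. I will check cost and solubility, since intact cells may need millimolar carboxyatractyloside.
2. The evidence is thin and comes from structural subunits, so I will pilot both drugs on OSCP and parental cells, with and without inducer. I will choose by shift relative to replicate scatter, regardless of potency.
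3. I will induce for about four days to deplete existing complexes, adjusting from growth curves and immunoblots.
4. Induced and uninduced cells will share a plate, each with its own drug-free wells. I will use ten threefold-spaced doses, with the top dose set by the pilot.
5. I will read resazurin and calculate EC50(uninduced)/EC50(induced), reporting a lower bound if uninduced cells never reach half inhibition. The spread of parental log ratios will set my hit threshold.
6. For hits, I will look for lost FoF1 monomers and dimers and accumulated free F1 on blue native immunoblots. I will also blot for the carrier and measure ATP-driven polarization with safranin O in permeabilized cells, since a carrier or ATP supply defect could score too.

The three places should go to confirmed hits. I will not simply take the three largest shifts, because shift size does not measure how much complex is lost.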